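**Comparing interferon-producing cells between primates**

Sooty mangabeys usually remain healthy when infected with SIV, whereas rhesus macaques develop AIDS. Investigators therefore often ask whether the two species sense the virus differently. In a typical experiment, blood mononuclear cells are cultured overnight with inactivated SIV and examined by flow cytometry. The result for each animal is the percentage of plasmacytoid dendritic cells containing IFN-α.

This percentage depends on when secretion is stopped. Allowing the response 8 hours to develop seems reasonable, but induction is intense by 2 hours and declines first in mangabeys. Cells that have already discharged their cytokine score as negative, and a transient response is mistaken for a missing one.

Brefeldin A (10 µg/mL) should therefore be added to both species' cultures 2 hours after stimulation, with harvest at 18 hours. Blood should be processed at once, since limited evidence suggests that mangabey cells lose responsiveness within hours of collection.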